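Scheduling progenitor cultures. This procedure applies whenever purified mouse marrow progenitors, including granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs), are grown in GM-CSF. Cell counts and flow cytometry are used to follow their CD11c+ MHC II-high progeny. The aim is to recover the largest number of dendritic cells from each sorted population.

1. Check which progenitor was seeded, because that sets the harvest day.
2. Collect MDP cultures around day 7, by which time their dendritic cells peak.
3. Maintain GMP cultures for three weeks, aiming for days 16–21. Their mostly CD32b-positive dendritic cells peak after week two, so adding a couple of days to the standard week falls short.
4. Confirm the day in replicate wells, since the timing comes from one laboratory. Pick the highest value of live cells × donor fraction × dendritic cell fraction among donor cells.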